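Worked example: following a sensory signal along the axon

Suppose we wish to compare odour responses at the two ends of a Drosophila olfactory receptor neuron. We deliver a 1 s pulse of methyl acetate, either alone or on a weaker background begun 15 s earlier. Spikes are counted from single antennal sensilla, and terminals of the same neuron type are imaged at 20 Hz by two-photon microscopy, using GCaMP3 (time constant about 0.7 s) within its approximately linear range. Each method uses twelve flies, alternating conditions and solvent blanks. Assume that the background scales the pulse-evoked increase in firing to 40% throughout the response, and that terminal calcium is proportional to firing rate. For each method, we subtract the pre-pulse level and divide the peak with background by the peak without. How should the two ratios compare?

Each ratio compares a response on background with a response without it, measured by the same method. Fixed gains therefore cancel, and the question is whether anything else differs between numerator and denominator.

The slow indicator is one candidate. A 0.7 s time constant appreciably blunts and delays the response to a 1 s pulse, and this loss would fail to cancel if adaptation changed the response's shape. Here, however, the increase in firing is scaled to 40% throughout. Calcium is proportional to firing and the indicator is approximately linear, so an input 0.4 times as large gives an output 0.4 times as large at every moment, including the peak. Smoothing cannot conceal that scaling.

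The baseline also differs, because the background raises firing before the pulse. Its onset lies more than twenty indicator time constants earlier, so the indicator has long since caught up, and any slow remaining adaptation should cause little drift during one pulse. Subtracting the pre-pulse level removes this offset. Dividing each trace by its own elevated baseline would introduce an unequal factor, but the stated calculation only subtracts, so any conversion to ΔF/F should use a common reference.

The two ratios should therefore agree, both being about 0.4 within measurement error. The calcium response will peak later and decay more slowly than the firing rate, but it will show the same 60% reduction.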